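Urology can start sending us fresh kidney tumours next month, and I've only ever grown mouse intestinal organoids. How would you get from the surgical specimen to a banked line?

Your dome technique will transfer, but kidney tumours grow slowly, some fail, and normal epithelium readily takes over. With consent and approvals in place, ask pathology for viable tumour far from the margin, plus separate normal cortex. Transport it in cold medium and process that day, first saving pieces for DNA, histology and viable freezing.

Mince and digest in 1 to 2 mg/mL collagenase with DNase for 30 to 45 minutes at 37°C. Strain at 100 µm, lyse red cells and plate about 20,000 cells per 30 µL Matrigel dome. A reasonable starting medium for adult tumours is Advanced DMEM/F12 with HEPES, GlutaMAX, B27, Primocin, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 10 µM SB202190 and 50 ng/mL EGF. Most need the EGF, but leave out R-spondin and A83-01, which help normal kidney grow and which the tumours generally do without. You can skip noggin and FGF10 too. Add 10 µM Y-27632 after plating and splitting. Feed every three days and split 1:2 with TrypLE, typically every two to three weeks.

For clear cell tumours, enrich CA9-positive cells first, and grow some on plastic with 10% FBS as a fallback.

Freeze from P1 in 10% DMSO, cooling slowly before transfer to liquid nitrogen. Normal cells may persist even in this medium, so compare mutations or copy number with the tumour at P2 and P5, especially in fast, cystic cultures, which are often normal. Call a line banked once you have five to ten tumour-confirmed vials, an STR profile, a negative mycoplasma test and a successful thaw.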